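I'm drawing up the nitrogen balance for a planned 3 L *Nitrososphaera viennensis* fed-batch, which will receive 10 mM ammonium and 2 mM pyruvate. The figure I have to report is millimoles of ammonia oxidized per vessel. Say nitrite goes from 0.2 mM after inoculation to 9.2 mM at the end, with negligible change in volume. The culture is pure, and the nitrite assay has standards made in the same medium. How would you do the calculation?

Use the nitrite increase directly, since each mole of ammonia oxidized gives about one mole of nitrite. Cultures fed this way stop gaining cells from around 6 mM nitrite, which matters when someone converts nitrite into biomass. You are reporting the oxidation itself, and nitrite goes on recording that whether or not the cells multiply. Subtract the starting value from the final one to get 9.0 mM, then multiply by 3 L. Enter about 27 mmol of ammonia oxidized in your balance.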